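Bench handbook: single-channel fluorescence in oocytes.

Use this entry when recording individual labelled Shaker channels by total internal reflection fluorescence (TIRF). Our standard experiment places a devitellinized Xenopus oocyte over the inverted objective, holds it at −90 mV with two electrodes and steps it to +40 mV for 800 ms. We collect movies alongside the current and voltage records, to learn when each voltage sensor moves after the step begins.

The essential task is to keep conducting saline between membrane and glass. Otherwise the imaged patch charges slowly, however fast the electrodes look. Albumin adds only a few nanometres, so we use a polyethylenimine (PEI) cushion.

1. Clean coverslips in piranha solution to remove organic residue. Slowly add three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. You need training, a fume hood and protective equipment. Exclude organics and never seal the vessel, because either can cause an explosion.
2. Wash copiously with water and store submerged to keep the glass clean.
3. Immediately before use, dry a coverslip under nitrogen and add a cured silicone chamber to hold the bath.
4. Make the recording saline from 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at about pH 7.4.
5. Fill the chamber for 30 minutes with PEI (molecular weight about 750,000) in this saline at 200 mM, interpreted as monomer units, or about 8.6 mg/mL. This step matters most. Although polycations are familiar as adhesives, this one forms a hydrated spacer thin enough for TIRF.
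6. Rinse extensively with saline to remove free polymer, and leave the chamber filled so the layer stays hydrated.
7. Shrink the oocyte in hypertonic solution to ease peeling, remove the vitelline membrane and lower the cell onto the cushion.
8. Record underside step responses from di-8-ANEPPS-stained oocytes on coated and bare glass, because this dye reports local voltage. Unless charging is several times faster than your fastest transition, adjust the coating or reduce the contact area.
9. Confirm that single molecules remain visible and that their average matches the macroscopic response, since the membrane must stay within the roughly 100 nm evanescent field and behave normally.
10. Verify fast kinetics by cut-open voltage-clamp fluorimetry. Cushion thickness, submillisecond clamping and the merits of other coatings remain unestablished.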